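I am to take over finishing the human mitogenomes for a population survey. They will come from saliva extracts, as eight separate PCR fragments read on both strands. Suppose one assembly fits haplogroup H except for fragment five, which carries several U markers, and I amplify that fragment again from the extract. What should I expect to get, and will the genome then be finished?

I notice that I would be testing only the part that disagrees. When parts are handled separately, a group can be misassigned together, and the one correct part then looks like the error. A repeat of that part comes back unchanged and seems reassuring.

Usually fragment five will be the intruder, so I expect H. But if U returns, the other seven may be someone else's. Signing off then could give this person the wrong haplogroup and a mostly borrowed sequence.

Since five may be the only authentic fragment, reproducing it won't finish the genome. I will amplify both sides from the original extract: all of five with its overlaps, and at least one other fragment with sites separating H from U. If both give H, I replace five entirely. If both give U, I resequence the whole genome.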